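Background. Digesting blood plasma with a protease is meant to break its proteins into peptides. Small solutes in the plasma, possibly salts, hold back cleavage, especially at high loading, so that the protein itself appears inhibitory. Removing them by dialysis raises cleavage and abolishes the misleading trend.

PCR on sheep nasal swabs is used to find mycoplasma carriers. Something in the extracted DNA, perhaps its sheer quantity, impedes amplification, and undiluted extracts can miss animals that diluted ones detect. In each case, loading more sample also loads more interference.

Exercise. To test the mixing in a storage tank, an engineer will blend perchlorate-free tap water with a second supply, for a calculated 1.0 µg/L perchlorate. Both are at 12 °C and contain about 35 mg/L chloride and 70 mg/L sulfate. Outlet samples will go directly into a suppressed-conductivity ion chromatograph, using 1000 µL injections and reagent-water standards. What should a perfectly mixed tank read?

Solution. It may read only 0.5–0.7 µg/L. The ordinary anions correspond to the plasma solutes and swab inhibitors, although they act by leaving a large peak tail that distorts perchlorate. The engineer could blame poor mixing for an analytical shortfall. Dilution would leave too little to measure, and dialysis cannot usefully separate these small ions.

Direct injection can lose 30–50% at this level, and the loss increases with injection volume and at lower concentrations. Because laboratories disagree about the effect, measure it locally. Spike the perchlorate-free supply at 1 and 5 µg/L and compare it with equal standards at 500, 700 and 1000 µL. Select a sufficiently sensitive volume with 85–115% recovery, or calibrate in the perchlorate-free supply, before judging the tank.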